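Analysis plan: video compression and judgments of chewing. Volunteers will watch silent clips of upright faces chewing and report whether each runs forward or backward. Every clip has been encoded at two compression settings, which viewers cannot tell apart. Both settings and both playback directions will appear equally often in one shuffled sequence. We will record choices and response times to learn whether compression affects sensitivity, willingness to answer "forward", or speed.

We will keep the single shuffled sequence. Separate blocks are called for when a conspicuous manipulation, such as inverting a face, makes a clip look abnormal, because observers may read that as "backward" and be slowed by switching. Our settings look alike, so they suggest neither answer and present no noticeable switch.

For each volunteer and setting, we will calculate d′, criterion and mean log response time, then make paired comparisons. Reliable differences will be interpreted in the ordinary way, as effects of compression.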